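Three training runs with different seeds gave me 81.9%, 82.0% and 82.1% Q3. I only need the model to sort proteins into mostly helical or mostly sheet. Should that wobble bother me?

No, a spread of 0.2 points is ordinary seed noise, and 82% Q3 is plenty for that job. Many residue errors cancel when you add up helix and strand content over a whole protein, so take any of the three models and carry on.

The uncertain calls will be proteins with substantial amounts of both. I'd start by calling a protein mostly helical or mostly sheet when that state makes up at least two thirds of its helix and strand residues, and label the rest mixed. If you need exactly two bins, take whichever fraction is larger.

Since you already have three models, you can also average their probabilities and flag any proteins they sort differently.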